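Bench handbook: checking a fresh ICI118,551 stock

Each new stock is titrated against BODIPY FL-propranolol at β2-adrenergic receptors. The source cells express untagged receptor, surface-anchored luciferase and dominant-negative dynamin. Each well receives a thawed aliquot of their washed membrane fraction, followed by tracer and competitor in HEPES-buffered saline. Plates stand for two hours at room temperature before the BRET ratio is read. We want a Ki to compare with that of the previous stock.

The wells contain washed membranes, which have no working traffic to deliver more receptor. In living cells, low ICI118,551 concentrations raise bystander BRET during a long room-temperature incubation despite dominant-negative dynamin, possibly by bringing receptors to the surface. Those assays need ice. This preparation cannot mount that response, so keep the usual incubation.

1. Include tracer-only, tracer-free and saturating-competitor wells, because they define total signal, background and nonspecific signal.
2. Incubate for two hours at room temperature. Confirm once that a longer wait leaves the IC50 unchanged, since the calculation assumes equilibrium. Chilling would slow binding for no benefit.
3. Add substrate and read without washing, so that binding is undisturbed.
4. Subtract the tracer-free ratio and normalize to tracer alone to put plates on a common scale. Fit a one-site curve and inspect the residuals as usual.
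5. Calculate Ki = IC50/(1 + [tracer]/Kd). Use a tracer Kd measured in these membranes at room temperature, and compare stocks under matching conditions, because affinity can vary with temperature.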